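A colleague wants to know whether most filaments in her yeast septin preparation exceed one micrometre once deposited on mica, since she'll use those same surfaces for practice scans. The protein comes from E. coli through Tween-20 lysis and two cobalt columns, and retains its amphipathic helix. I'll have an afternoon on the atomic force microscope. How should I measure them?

I'll be tracing shapes without testing their composition, so foreign material could be included. With septins that is plausible. Bacterial lipid apparently survives purification and forms repeating clusters that imitate domains, even disappearing in deletion constructs. To name those clusters, I'd need lipid assays on each construct.

Her question doesn't depend on naming them, though. Nanometre-scale lumps along the side can't turn a short filament into a micrometre-long one. Even if lipid influences assembly, she wants the lengths of this preparation as it stands.

I'll scan several random fields much wider than the filaments, trace each backbone from end to end, and report the fraction longer than one micrometre.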